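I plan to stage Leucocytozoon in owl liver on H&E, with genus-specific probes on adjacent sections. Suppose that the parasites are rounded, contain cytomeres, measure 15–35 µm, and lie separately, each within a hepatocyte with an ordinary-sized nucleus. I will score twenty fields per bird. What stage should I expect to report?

You might fear confusing parasite genera, but the probes settle that. Staging by appearance can also fail when a surrounding structure makes many objects look like one. Meronts packed into a vessel mimic a thick-walled megalomeront in this way, which is why large bodies call for actin staining and a search for lining, erythrocytes and branches. That illusion needs a shared wall around a crowd. Your parasites sit apart in their own liver cells, so there is no such wall to misread.

Expect to report ordinary meronts, which are usually under 50 µm. Count each once on H&E, choose your twenty fields systematically, and give the number per square millimetre for each bird.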